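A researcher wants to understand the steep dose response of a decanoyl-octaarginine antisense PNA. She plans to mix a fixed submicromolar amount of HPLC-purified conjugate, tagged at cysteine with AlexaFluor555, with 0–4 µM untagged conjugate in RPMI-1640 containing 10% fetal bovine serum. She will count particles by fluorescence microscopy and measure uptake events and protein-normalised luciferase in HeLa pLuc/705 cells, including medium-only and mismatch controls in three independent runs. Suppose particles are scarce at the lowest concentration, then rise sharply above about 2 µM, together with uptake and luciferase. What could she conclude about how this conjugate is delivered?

The label deserves attention first, because AlexaFluor555 carries negative sulfonate groups that could pair with octaarginine and promote clustering. However, its concentration is fixed, so the labelled fraction falls as untagged conjugate is added. Dye-driven aggregation should be evident at the lowest concentration, where particles are scarce. To explain the result, an increasingly diluted label would have to control the assembly of a molecule that already has a lipid tail and an aggregation-prone PNA. That is unlikely, and the steep response was there to be explained before the tracer was added.

The medium and plastic are also active participants. RPMI contains several millimolar phosphate, which can bridge guanidinium groups, while serum proteins bind cationic peptides and fatty chains. The particles may therefore include medium components, and saturation of binding sites on serum or plastic may help set the threshold. These effects could be substantial, but they belong to the actual delivery conditions, since particles and activity are measured in the same medium. They limit claims about particle composition and the generality of the 2 µM value.

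Finally, a cationic lipopeptide can damage membranes, admitting PNA directly and lowering the protein denominator. Explaining a sharp luciferase rise through normalisation would require extensive cell loss, which would be obvious from protein values and microscopy. Major damage is unlikely at these doses in 10% serum. The assay also requires splice correction to produce signal, and an inactive mismatch would establish sequence specificity.

She could reasonably conclude that the conjugate assembles into particles above about 2 µM in this medium, and that uptake of these particles, probably by endocytosis, is the likeliest explanation for the steep antisense response. The evidence is correlative, so it does not establish that the visible particles themselves supply the PNA reaching the nucleus, but it supports aggregation-assisted delivery as a property of the conjugate.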